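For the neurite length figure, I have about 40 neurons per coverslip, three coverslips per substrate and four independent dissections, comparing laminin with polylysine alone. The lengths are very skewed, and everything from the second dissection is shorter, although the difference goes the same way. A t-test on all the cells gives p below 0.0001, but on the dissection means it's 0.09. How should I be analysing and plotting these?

Use a paired analysis of log lengths, with dissection as the replicate (n = 4). Testing all the cells overstates the evidence because they aren't independent, while your test on the means, if unpaired, counts the shorter second dissection as noise.

1. Log-transform each neuron's length, which reduces the skew and makes the comparison proportional. If there are zeros, report the percentage with neurites separately.
2. Average the logs for each coverslip, then average the three coverslips, giving one value per substrate per dissection. Keep the second dissection, since pairing handles its lower baseline.
3. Run a two-tailed paired t-test on the four pairs. Back-transform the mean difference and its 95% confidence interval to report a fold change.
4. Draw a SuperPlot on a log axis, with cells as faint dots coloured by dissection. Overlay the geometric means as large symbols, joining each pair with a line, and give the numbers of cells, coverslips and dissections in the legend.

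A mixed model is useful if counts are very unequal, but should give much the same answer here, provided it includes coverslip and lets the substrate effect vary by dissection.

If the interval still includes one, report the consistent direction and that uncertainty. Should you need a firmer answer, add dissections rather than cells, deciding how many beforehand.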